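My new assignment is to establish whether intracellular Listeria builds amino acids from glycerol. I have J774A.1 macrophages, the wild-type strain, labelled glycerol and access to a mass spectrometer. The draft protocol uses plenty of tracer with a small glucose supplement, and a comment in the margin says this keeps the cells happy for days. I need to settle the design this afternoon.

That supplement could cost me the whole signal. Even at 2.5 mM, glucose can leave macrophages and bacteria alike without glycerol label, perhaps because the host stops admitting the tracer. I could then mistake a delivery failure for a fact about Listeria. The cells do need glucose in the long run, so I will shorten the experiment.

They can have ordinary medium until infection. Then I will wash them into glucose-free RPMI with 2 mM glutamine and 20 mM [U-13C3]glycerol, allow no glucose in subsequent changes, and collect them about six hours later. A glucose-fed infection will be my benchmark for viability and bacterial counts. It gets tracer too, since the suppression rests on little evidence and I have no known safe threshold.

I will measure the two protein fractions separately and correct for natural abundance. Several times more label in the bacteria than in the host would point to direct use during withdrawal, without telling me how much occurs in fed cells. No label anywhere would mean troubleshooting and repeating.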